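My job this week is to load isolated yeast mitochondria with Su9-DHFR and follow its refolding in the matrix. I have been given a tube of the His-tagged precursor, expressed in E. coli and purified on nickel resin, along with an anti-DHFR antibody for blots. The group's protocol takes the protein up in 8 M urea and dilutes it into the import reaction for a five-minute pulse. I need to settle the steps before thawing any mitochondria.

This precursor came from bacteria by way of a nickel column, so it has never been in reticulocyte lysate. That decides how I handle it. Precipitation and urea can reduce import of a Su9 or Oxa1 fusion translated in lysate, apparently by taking away cytosolic targeting factors that accompany it. My purified protein has no such partners to lose. Urea will unfold the DHFR, which eases entry and gives me the unfolded starting state that a refolding experiment needs. I will follow the protocol as written.

I will dissolve the protein in 8 M urea and give the mitochondria ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Then I will dilute a small volume of precursor directly into the suspension and mix quickly, keeping the final urea low. After five minutes, I will chill and dilute the reaction and digest external protein with proteinase K. A sample lacking membrane potential will reveal any DHFR that refolded outside and resisted digestion. Then I can start the refolding time course.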